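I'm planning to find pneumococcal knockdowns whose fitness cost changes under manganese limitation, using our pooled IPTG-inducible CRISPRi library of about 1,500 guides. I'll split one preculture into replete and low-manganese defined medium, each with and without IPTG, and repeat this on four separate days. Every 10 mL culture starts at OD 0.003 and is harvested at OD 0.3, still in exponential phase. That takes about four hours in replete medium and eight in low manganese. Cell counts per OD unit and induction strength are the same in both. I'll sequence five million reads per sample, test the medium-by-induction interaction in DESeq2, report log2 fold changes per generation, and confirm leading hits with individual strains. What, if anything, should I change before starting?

Going from OD 0.003 to 0.3 is a hundredfold increase, or about 6.6 generations, and that holds in both media because cell counts per OD unit match. The difference between four and eight hours therefore does not give the limited cultures more generations of selection. A knockdown with the same proportional growth cost should be depleted about equally in each, which is what your interaction test needs.

Could the longer incubation still deepen the knockdown? Induction strength is equal, and most existing protein is lost by dilution during growth, so the lag should be similar in generations. Unstable proteins may be exceptions, but that affects the interpretation of particular hits. The short run may also miss mild or delayed defects, although extending it would push strongly depleted guides toward zero and make their interactions harder to estimate.

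Bottlenecks look unlikely. Each inoculum should hold a few million cells, giving a thousand or more per guide on average, and five million reads provide about 3,300 per guide. Harvesting in exponential phase avoids most trouble from autolysis. Manganese carried over from the preculture could delay limitation, but the doubled growth time shows that your treatment is already having a substantial effect.

Leaky repression could shrink some induced versus uninduced differences, though that mainly costs sensitivity. The uninduced cultures still account for baseline differences between media, and four separate days provide real replication. Dividing by generations applies the same factor everywhere, so it will not distort the comparison.

I would run the experiment as planned. My one precaution is to include day as a blocking term in DESeq2, since each set of four cultures shares a preculture, and to fit raw counts before converting the estimates to values per generation. I am fairly confident that this design will find the substantial changes in fitness cost, and your individual strains are the right way to confirm them.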